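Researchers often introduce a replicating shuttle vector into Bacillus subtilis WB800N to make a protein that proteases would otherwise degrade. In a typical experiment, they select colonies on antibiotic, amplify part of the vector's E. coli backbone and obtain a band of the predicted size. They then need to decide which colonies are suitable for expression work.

Question 1. Which check comes before all others in importance?

Answer. Look directly for free plasmid. Miniprep lysozyme-treated cells and require uncut and digested patterns matching the original vector and absent from untransformed cells.

Question 2. Why are the existing results insufficient?

Answer. An integrated pBR322 derivative already gives WB800N bla, ColE1, partial tetA and disrupted cat. Backbone primers amplify that DNA, and vectors recombining into it can confer resistance without persisting as plasmids.

Question 3. How can the ambiguity be prevented?

Answer. Start with a host free of vector remnants, such as KO7.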